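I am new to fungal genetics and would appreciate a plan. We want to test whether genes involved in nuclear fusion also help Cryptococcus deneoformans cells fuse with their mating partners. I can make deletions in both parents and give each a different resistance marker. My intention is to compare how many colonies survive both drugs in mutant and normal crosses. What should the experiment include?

A double-resistant colony records pairing, fusion and subsequent growth all together, so its absence does not single out fusion. For KAR5 deleted from both JEC21 and JEC20, the count is about threefold lower while joined partners fuse much as usual. Other genes and strains may or may not behave that way, so build in a direct test.

Introduce a fluorescent marker such as Nop1-GFP into one parent, keeping each parent resistant to just one drug. Mate mutants and wild type in parallel on V8. When 24 hours have passed, locate around 100 pairs connected by a conjugation tube in each cross. Tally those with signal in both cells and divide by the total you scored.

If that proportion holds up while colonies decline, report normal fusion of joined cells with a lower colony yield. You will not yet know whether fewer pairs formed or fewer products grew afterwards.

Keep your plating, but conclude that a gene helps joined cells fuse only if deleting it also reduces mixing.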